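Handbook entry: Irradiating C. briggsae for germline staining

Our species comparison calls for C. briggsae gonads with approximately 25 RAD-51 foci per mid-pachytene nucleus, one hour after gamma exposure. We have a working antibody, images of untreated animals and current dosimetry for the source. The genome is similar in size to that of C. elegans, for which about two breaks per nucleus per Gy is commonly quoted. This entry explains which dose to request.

1. Start near 30 Gy, from dose ≈ (target foci − 5) / 0.7. The break yield suggests only 10 to 12 Gy, but it overpredicts induced foci about threefold in C. elegans, which gains roughly 0.7 per Gy between 10 and 30 Gy.

2. Test 0, 10, 20, 30 and 45 Gy in young adults. Evidence across laboratories is mixed even for C. elegans, and another species may respond differently.

3. Fix at one hour and score at least six gonads per dose over two biological replicates. Use only nonapoptotic mid-pachytene nuclei, because stage and cell death alter staining.

4. Count in deconvolved stacks with 0.2 micrometer spacing. Divide track lengths by the mean focus diameter so that merged foci are included.

5. Read the dose from your own curve and confirm it in a new batch. Record the results as foci, because the break number remains unknown.

6. Compare positions along chromosome axes with those in untreated animals if location matters. In C. elegans, the usual pattern persists to 30 Gy but is lost by 60 Gy.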